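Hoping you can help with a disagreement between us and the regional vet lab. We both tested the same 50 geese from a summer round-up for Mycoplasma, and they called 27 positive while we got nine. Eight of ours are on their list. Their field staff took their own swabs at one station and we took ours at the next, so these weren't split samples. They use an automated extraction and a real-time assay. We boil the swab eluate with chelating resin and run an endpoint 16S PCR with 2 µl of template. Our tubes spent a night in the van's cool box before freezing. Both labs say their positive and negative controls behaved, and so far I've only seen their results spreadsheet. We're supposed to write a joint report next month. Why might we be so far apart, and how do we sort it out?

My best bet is that your method is missing weak positives. Eight of your nine are on their list, which is the pattern you'd expect from a less sensitive test. A resin boil leaves inhibitors behind and doesn't concentrate the DNA, and 2 µl in an endpoint PCR will generally detect less than purified DNA in a real-time assay. A clean positive control reveals neither problem.

The next possibility is swab site. Healthy geese tend to carry mycoplasmas in the cloaca far more often than in the throat, so if they swabbed the cloaca and you the throat, that alone could explain the gap. The swabs may also have differed in type or technique, or the assays may cover different Mycoplasma species. Their extra calls could also include cross-reactions or late background signal. One night in a cool box is unlikely to matter much if it stayed cold.

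Start by asking which site they swabbed and for their Cq values, curves, cutoff, assay target and swabbing protocol, and check that the bird IDs match. If your eight shared positives have low Cqs and the 19 you missed are mostly in the thirties, sensitivity is the likely answer. Missing strong positives points towards inhibition, primer coverage or sampling.

Then swap extracts, blinded, ideally for all 50 birds, or at least the 20 disagreements plus a few agreed positives and negatives. If their assay finds Mycoplasma in your extracts, your PCR is the weak step. If your PCR detects it in theirs but your own extracts fail in both labs, look to your preparation or swabs. Meanwhile, rerun your missed samples neat and at 1:10, with and without a spike of positive DNA. Recovery on dilution indicates inhibition, so purify the remaining eluate on columns or beads. Sequence your lone positive and several of their extras to confirm identity.

For the report, give both results by method and swab site (54% and 18%) with the paired counts, and agree how to classify disagreements before retesting. If they remain unresolved, say that separate swabs prevent you from distinguishing sampling effects from laboratory ones. At the next round-up, elute one cloacal swab per bird and split the liquid.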